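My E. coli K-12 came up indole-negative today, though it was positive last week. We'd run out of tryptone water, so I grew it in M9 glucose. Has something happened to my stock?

Your stock is almost certainly fine, as a negative is expected in M9 glucose. E. coli makes indole from tryptophan, which tryptone supplies and M9 lacks. Glucose also represses tryptophanase, the enzyme responsible, so adding tryptophan alone may not rescue the test.

You can repeat it in whichever of these you have:

- Homemade tryptone water is just 10 g/L tryptone and 5 g/L NaCl, autoclaved.
- LB without added glucose works well, since it contains the same amount of tryptone.
- M9 works with 0.4% glycerol replacing the glucose and about 1 g/L L-tryptophan. Casamino acids won't substitute, because acid hydrolysis destroys tryptophan.

Grow for 24 hours at 37 °C (up to 48 in M9), add about five drops of Kovács reagent, and look for a red ring. If you have fresh colonies on LB agar and spot indole reagent, you can check today.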